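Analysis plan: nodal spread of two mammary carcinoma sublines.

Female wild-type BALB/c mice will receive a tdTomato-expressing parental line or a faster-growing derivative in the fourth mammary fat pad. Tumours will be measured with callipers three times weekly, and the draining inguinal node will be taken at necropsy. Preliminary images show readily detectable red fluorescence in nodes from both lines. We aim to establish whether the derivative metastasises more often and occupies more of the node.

The decisive step is to separate tumour cells from follicular dendritic cells (FDCs). In immunocompetent hosts, FDCs retain tumour-derived tdTomato regardless of metastasis and can supply much of a node's fluorescence. They are CD45-negative and contiguous, so neither leukocyte exclusion nor a cluster requirement removes them. Including them would push the ratio between sublines towards one.

1. **Collection.** Each node will be taken when its primary reaches 700 cubic millimetres, since a common day would favour the faster line. Tumour weight and days since implantation will be recorded.
2. **Sectioning.** Fixed nodes will be cryosectioned at a minimum of three separated levels, or throughout if small deposits are to be assessed.
3. **Staining.** Native tdTomato will be imaged with DAPI, CD21/35 for FDCs and IgD for follicles. Neighbouring sections will receive CD169 and LYVE-1 for sinus macrophages and lymphatics.
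4. **Exclusion.** Meshwork signal along CD21/35-bright networks and punctate signal within macrophages will be removed. Podoplanin will not be used to exclude stroma, because metastatic cells can acquire it.
5. **Confirmation.** A blinded observer will accept only intact, nucleated cells with reporter-filled cytoplasm and none of the four markers. Candidates beside follicles will require confocal z-stacks.
6. **Outcomes.** Our prespecified cutoff for a positive mouse is five confirmed cells. Percentage burden will be 100 × summed confirmed tumour area / summed node area.
7. **Checks.** FDC-associated area will be reported separately to show how far it would have inflated scores. Positive nodes with only follicular signal will be reviewed. Mice bearing a poorly metastatic labelled line will show the appearance of transferred reporter, which tumour-naive mice cannot. Enlargement and germinal centres will not count as evidence of spread.

Support for this approach is limited to tdTomato in a single mammary model. Its false-positive rate and the best section spacing are unknown, so intervening sections will be kept for review.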